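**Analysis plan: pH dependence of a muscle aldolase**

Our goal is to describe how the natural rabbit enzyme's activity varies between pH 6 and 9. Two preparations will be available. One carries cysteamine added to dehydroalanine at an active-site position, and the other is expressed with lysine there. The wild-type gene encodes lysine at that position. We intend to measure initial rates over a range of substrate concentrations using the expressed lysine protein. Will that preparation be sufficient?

Yes. Encoding lysine is risky when the purpose is to preserve a benefit obtained chemically. In DesAb-Aβ(3–9), for example, cysteamine at dehydroalanine 138 improves inhibition of Aβ42 aggregation in vitro, while lysine fails to, even after identical treatment. There, the adduct stays unless an encoded version matches it directly.

In our aldolase, lysine is the native residue, and the natural enzyme is our subject. The adduct is merely a mimic, whatever its activity. We will use the expressed enzyme and fit the Michaelis–Menten equation at each pH as usual.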